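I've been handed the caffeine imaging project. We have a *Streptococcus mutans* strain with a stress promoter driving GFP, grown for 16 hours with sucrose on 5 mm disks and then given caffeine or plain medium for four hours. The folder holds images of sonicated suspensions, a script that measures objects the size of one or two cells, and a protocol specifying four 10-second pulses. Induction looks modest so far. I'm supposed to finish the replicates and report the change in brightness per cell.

These numbers arise only from cells that the sonicator frees, because the script ignores anything bigger. So I need to know whether caffeine changes which cells get freed. It could, since a few hours of stress can toughen an established biofilm, apparently by inducing GbpC, a surface lectin that grips the glucan already there. Slowed growth wouldn't prevent that.

If those four pulses were chosen on untreated disks, the caffeine samples probably still contain large clumps, and we may be throwing away our brightest cells. That bias is an inference, so I'll check it directly.

First, I'll grow extra disks for both conditions and try 4, 8, 12 and 16 cycles. Including caffeine disks matters most, as controls alone would tell me to stop too soon.

Next, I'll take at least three transmitted-light fields per sample, with the size filter off. I'll divide the area of objects larger than a pair by total cell area. Thick clumps hide cells, so this aggregated fraction will run low.

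Then I'll pick the fewest cycles that break up the more stubborn group and use that number for everything. Twelve is a reasonable first guess, at 10 seconds on and 10 off, full amplitude, in an ice-cold cup horn with each disk in 750 µl of buffered saline. Our instrument may need something different.

Before collecting replicates, I'll confirm that the fraction is similarly low in both groups and that the added cycles cost the controls neither colonies nor fluorescence. Comparing induction under the old and new routines will show whether the earlier images are usable.

Finally, if we want to report the toughening itself, I'll need separate disks. Those will get the gentle routine that only just disperses controls, and I'll score whatever clumps survive.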